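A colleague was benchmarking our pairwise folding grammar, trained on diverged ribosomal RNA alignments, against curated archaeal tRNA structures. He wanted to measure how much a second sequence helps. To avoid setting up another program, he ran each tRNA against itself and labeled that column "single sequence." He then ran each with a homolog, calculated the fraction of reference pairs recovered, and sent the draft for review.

The baseline needs replacing, because self-comparison is not equivalent to folding alone. Training on diverged relatives can teach a grammar to favor pairing at conserved positions. When every position matches, it pairs too many. The draft's only metric, sensitivity, would hide this, since it should barely move. Positive predictive value (PPV), the fraction of predicted pairs that are correct, could be five to ten points lower.

Please train the parent single-sequence grammar on the same structures and report three conditions: alone, against self, and against a homolog of 55–80% identity. Score just the target tRNA, and give sensitivity and PPV separately. Measure the homolog's benefit against the true single-sequence run, since the self column could exaggerate the PPV gain.

Also report sensitivity/PPV, which equals predicted pairs per reference pair. A rise under self-comparison with level sensitivity indicates overcalling, whereas a large sensitivity loss calls for inspecting the code. Present conservation as the likely explanation only. It has not been tested separately, and our grammar's penalty may differ in size.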